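Dear colleague,

It is easy to declare a bacterial mutant repaired when inducing a replacement gene restores its susceptibility to bacterial viruses. Sometimes, though, the inducing sugar is sufficient. Galactose probably offers a metabolic detour, and arabinose acts by an unknown route.

It is just as easy to count all the light above a buffer blank as tagged protein in a preparation of delivery particles. Particles with no tag give some light too, possibly because their own proteins stimulate the detection enzyme. Both readings overlook something that arrives with the intended agent.

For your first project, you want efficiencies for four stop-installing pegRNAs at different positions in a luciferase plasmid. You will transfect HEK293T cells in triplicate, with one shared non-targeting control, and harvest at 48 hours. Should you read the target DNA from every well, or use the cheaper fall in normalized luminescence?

Read the DNA. Your control also lacks a travelling companion, and its effects would be assigned to the edit. In place of sugar or particles, you have a nickase directed to the reporter. That alone can lower the protein while its mRNA stays level, so luminescence tends to flatter a pegRNA, and RT-qPCR won't warn you.

A single extra blank won't do, since the background cannot be assumed equal at four positions. Pair each pegRNA with its own control, using that pegRNA and H840A nickase without reverse transcriptase, to see how much light is lost without editing. Then rank the four by exact edits as a share of all aligned sequencing reads.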